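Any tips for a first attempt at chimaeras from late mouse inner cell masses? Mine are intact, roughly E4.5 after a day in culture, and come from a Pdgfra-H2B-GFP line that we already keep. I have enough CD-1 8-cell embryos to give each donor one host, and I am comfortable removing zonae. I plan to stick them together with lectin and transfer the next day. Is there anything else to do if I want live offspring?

**Best answer:** Yes, choose which side sticks. Your reporter lights up the primitive endoderm covering one face of the inner cell mass. Keep donor and host apart in the lectin drop, rotate that green face towards the blastomeres under fluorescence, and then press them together. The epiblast should point away.

Presenting the epiblast may seem better for mixing, but it leaves endoderm on the exterior, taking the place of trophectoderm. The resulting blastocysts can implant yet do not develop to birth, so pairing blindly is likely to waste many of your donors.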